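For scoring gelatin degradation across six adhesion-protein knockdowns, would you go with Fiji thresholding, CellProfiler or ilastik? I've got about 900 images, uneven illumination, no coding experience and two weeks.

I'd use CellProfiler, which handles illumination correction, cell outlines and batch processing without code.

- Check raw images from every knockdown first. Some may tear the gelatin, leaving sharp gaps with bright, bunched edges that would score as digestion. Mask any tears and their cells blind before the steps below, and report exclusions per condition.
- Correct shading with CorrectIlluminationCalculate and CorrectIlluminationApply, averaging and heavily smoothing each session's gelatin images.
- Identify nuclei, find cells from actin, then invert the gelatin channel and threshold the holes. Set a lower threshold limit so blank fields don't acquire false spots.
- Tune on about 30 images spanning all conditions, then freeze the settings and save overlays for checking.
- Export degraded area per cell and per cell area, since adhesion knockdowns alter spreading. Use independent experiments as your replicates.

Allow three days for setup and an overnight run. If patchy coating defeats thresholding, train ilastik and feed its probability maps into CellProfiler. Fiji is best kept for spot checks.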